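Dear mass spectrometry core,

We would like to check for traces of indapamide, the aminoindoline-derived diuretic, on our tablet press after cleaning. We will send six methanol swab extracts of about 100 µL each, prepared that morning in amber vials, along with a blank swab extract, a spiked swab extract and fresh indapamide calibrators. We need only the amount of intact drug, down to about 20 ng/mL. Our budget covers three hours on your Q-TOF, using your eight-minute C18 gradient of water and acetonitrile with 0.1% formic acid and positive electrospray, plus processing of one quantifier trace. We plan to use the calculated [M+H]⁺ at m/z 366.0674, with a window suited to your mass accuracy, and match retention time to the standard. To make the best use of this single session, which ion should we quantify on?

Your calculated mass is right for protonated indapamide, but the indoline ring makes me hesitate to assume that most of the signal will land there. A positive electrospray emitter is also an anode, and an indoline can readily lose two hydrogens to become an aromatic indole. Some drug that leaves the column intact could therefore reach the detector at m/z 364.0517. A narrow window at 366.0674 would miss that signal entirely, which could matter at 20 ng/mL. But is indapamide the kind of indoline that would convert extensively during spraying? The worry would be real for the free aminoindoline released by hydrolysis, which is an easily oxidized hydrazine. In the intact drug, that amino group is acylated, which withdraws electron density and makes oxidation harder. You are asking only for intact drug, so I expect the ordinary protonated molecule to serve well, and any small, steady loss will affect the calibrators too. The ion at 364.0517 also shares its formula with a real degradant, making it a poorer measure of what you want.

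Your blank and spiked swabs already cover background and suppression, and the lowest calibrator will show the response at 20 ng/mL. Three hours allows roughly eighteen injections, enough for the eight extracts, a calibration series and solvent blanks. Go ahead and quantify on [M+H]⁺ at m/z 366.0674, with a window of about ±10 ppm and retention time matched to the standard.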